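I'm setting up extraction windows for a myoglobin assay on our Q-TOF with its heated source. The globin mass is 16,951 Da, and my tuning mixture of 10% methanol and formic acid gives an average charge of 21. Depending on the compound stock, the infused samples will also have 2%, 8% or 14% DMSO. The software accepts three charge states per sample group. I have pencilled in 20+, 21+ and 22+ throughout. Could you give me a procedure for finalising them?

Assign windows separately for each DMSO level. At 2%, expect little change or a slight rise. At 8% and 14%, charge can fall, even though the acid has already unfolded the globin. DMSO's enrichment in droplets does not guarantee supercharging, and moderate amounts may instead compact the protein. Your pencilled windows could mistake that redistribution for lost signal.

1. Make a first estimate. For 14% DMSO, multiply 21 by 0.85–0.9 to get about 18–19. The 8% group may lie between this and the tuning value. Treat these as guesses to verify, because the supporting evidence is limited and labs disagree.

2. Prepare myoglobin in each of the three exact sample solvents. With the source set as it will be for the assay, acquire spectra wide enough to show both tails of the envelope. These measurements decide the windows.

3. Should you later need intermediate levels, combine a steady protein stream with DMSO and diluent streams. Step their ratio about forty times, one second each, holding total flow constant. Allow for dilution and travel time to the source when assigning concentrations.

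4. For each solvent, multiply every charge by its intensity, add the products and divide by total intensity to obtain average charge. Then select the run of three states with the largest sum, since the mean need not coincide with the tallest peak.

5. Use m/z = 16,951/z + 1.007. This mass correctly omits the heme lost in acid. The 17+, 18+, 19+ and 20+ states appear at 998.1, 942.7, 893.2 and 848.6.

6. Make sure each selection holds the tallest peak, and that neither neighbouring selection has more signal.

7. Flush between runs, as DMSO clings to tubing, and finish with the tuning mixture. If its average has not returned to about 21, suspect carryover and flush again.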